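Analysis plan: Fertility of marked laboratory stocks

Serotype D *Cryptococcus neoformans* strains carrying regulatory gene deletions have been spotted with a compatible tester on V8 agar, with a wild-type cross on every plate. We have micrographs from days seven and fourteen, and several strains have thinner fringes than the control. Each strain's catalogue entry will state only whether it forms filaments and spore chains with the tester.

We will score the existing spots. A thin late fringe is hazardous when used to decide whether a gene promotes or represses mating, since repressor mutants can start early and look weak later. Our catalogue records only presence or absence, so early scoring of diluted spreads is unnecessary.

Any cross with filaments and spore chains will count as positive, however narrow its fringe. Negatives will count only where the control mated. Because laboratories disagree about how such mutants behave, the scorer should confirm each negative on a fresh plate.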